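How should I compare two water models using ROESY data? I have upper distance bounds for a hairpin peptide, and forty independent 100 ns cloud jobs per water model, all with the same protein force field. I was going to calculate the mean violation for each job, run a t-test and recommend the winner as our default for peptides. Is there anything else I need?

That result could penalize a model just for exploring more conformations, and would mistake one peptide's preference for a general ranking. ROEs, like NOEs, are ensemble averages. Join all forty equilibrated trajectories per model, calculate R = [mean(distance^−6)]^(−1/6) across their frames, and average max(0, R − bound) over every restraint. Check whether the worst offenders trace to one misassigned residue, and repeat with each job omitted.

That answers the question for your hairpin. Choosing a default takes dozens of peptides, several metrics that may disagree, and a mixed-effects model with water model fixed and peptide random.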